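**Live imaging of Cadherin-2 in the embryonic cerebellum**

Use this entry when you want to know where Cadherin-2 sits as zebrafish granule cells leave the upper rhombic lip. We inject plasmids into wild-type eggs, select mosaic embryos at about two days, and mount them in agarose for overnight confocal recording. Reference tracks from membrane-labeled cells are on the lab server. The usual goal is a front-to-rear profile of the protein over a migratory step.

1. **Delete EC2–EC4, keeping the signal peptide, prodomain, EC1 and EC5.** Extra full-length cadherin can stop these cells. The deletion is intended to abolish binding to neighbors while permitting weak lateral contact with the cell's own cadherin.
2. **Replace the tail with mCherry as well.** Preserve the transmembrane segment and the short charged stretch just inside it. Never keep the tail to improve targeting. A non-adhesive cadherin with a tail is built like a dominant negative, which can strand healthy-looking cells at the rhombic lip, probably through competition for catenins. With both regions gone, even bright cells migrate.
3. **Induce by heat shock around migration onset.** Tolerance of constitutive expression has to be established separately.
4. **Score the brightest cells against unlabeled neighbors.** Interference should show most at high doses. Record departure, chain formation, speed and direction, and include the ectodomain-deleted dominant negative to prove that your scoring detects a defect.
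5. **Check colocalization and co-immunoprecipitation with differently tagged intact Cadherin-2.** The signal is informative only if the two associate.
6. **Counterstain the membrane.** Golgi and vesicle fluorescence can otherwise pass for surface clusters.
7. **Measure front, middle and rear thirds, dividing each by total cell fluorescence.** This corrects for expression level. Log rest and elongation separately, since the front's share can more than double between them.
8. **For transport questions, substitute a photoconvertible tag.** Convert a small patch and watch for 45–60 minutes, about one step. This distinguishes clusters that travel from clusters that form anew.
9. **State the limits in your report.** Few recordings support this procedure, and the case against the tail rests on analogy with the dominant negative. The reporter may not match native protein exactly, so endogenous tagging is preferable for quantitative localization. Choose another tool for rescue, tail-dependent regulation or cells lacking Cadherin-2.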